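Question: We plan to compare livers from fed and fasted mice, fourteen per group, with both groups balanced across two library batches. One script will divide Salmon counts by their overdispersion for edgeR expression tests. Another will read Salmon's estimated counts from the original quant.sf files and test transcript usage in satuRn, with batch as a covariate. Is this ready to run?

Best answer: Batch is the obvious worry, but yours is balanced and modelled.

What catches my eye is a correction living in the same project as two different models. An adjustment that suits one can mislead another, provided that it reaches it. Divided counts can push false discoveries up satuRn's ranking, probably because unequal divisors change both a transcript's share and its gene's total. Your satuRn script reads the original files, however, so it never meets a divisor.

Go ahead. Division helps edgeR, limma and DEXSeq and does little for DRIMSeq, while satuRn should get raw estimates, as yours will. With three to five mice per group I would prefer edgeR's diffSplice on divided counts, but satuRn's power improves by about ten. Labs report mixed results with these tools, so make the routine check that your P-value histogram is flat apart from a peak near zero.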